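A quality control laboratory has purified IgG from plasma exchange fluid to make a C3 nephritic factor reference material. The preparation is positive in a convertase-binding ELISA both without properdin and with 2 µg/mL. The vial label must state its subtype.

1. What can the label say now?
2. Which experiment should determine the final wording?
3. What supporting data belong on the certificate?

1. Antibodies whose stabilizing activity is inhibited by properdin often still bind above cutoff at 2 µg/mL. Positivity therefore cannot prove independence, and the label should say "undetermined".

2. Measure convertase stabilization by the IgG in normal and properdin-depleted serum. Dependent antibodies work only in normal serum, and independent ones work well in both. Inhibited ones work in depleted serum but weakly, if at all, in normal serum.

3. Include a properdin titration of binding alongside functionally typed IgG references. Independent antibodies also lose signal, but generally need more properdin to halve it.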